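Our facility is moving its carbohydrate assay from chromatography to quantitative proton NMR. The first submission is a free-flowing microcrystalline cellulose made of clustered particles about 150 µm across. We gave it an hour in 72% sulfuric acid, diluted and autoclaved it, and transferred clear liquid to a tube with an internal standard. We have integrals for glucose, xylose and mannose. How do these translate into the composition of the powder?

Solution NMR counts only what dissolved. Let G be the glucan mass, f the fraction of it hydrolysed, and H the readily released hemicellulose. The apparent hemicellulose share is H/(fG + H), which rises as f falls. In coarse agglomerates, an hour can leave f well below one, probably because acid penetrates slowly.

Sugar ratios cannot reveal f, so bring in the dry sample mass, m:

Polymer % = 100cVDa/(mR).

Here c is sugar mass concentration, V is hydrolysate volume, D is dilution factor, R is fractional standard recovery, and a is 0.90 for hexoses or 0.88 for pentoses. The percentages should total nearly 100.

To raise f, ball-mill and dry the powder. Swell triplicate 5 mg portions in 50 µL of 72% acid for four hours at room temperature. Add 1.45 mL of water, autoclave with sugar standards for an hour at 121 °C, and centrifuge, checking for a pellet.

Four hours has limited support, so run one-hour portions alongside. More glucose with steady xylose and mannose means that f increased, whereas falling xylose means degradation. Check lignin and extractives, and report any remaining deficit.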